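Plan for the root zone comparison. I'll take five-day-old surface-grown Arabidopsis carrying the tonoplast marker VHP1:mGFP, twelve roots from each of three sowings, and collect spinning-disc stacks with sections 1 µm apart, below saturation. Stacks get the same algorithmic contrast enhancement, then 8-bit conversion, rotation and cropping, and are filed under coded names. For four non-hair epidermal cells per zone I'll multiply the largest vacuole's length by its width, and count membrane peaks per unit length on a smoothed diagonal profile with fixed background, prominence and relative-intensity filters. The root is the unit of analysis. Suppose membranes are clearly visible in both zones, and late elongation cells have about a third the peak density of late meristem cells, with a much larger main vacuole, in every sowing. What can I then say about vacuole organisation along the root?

Peak density has the diagonal's length as its denominator, and late elongation cells are several times longer than meristem cells. The same number of crossings on a diagonal three times as long would give a third of the density. Does that undermine the comparison? It would if I were claiming fewer vacuoles per cell or a loss of total tonoplast. My question is how the cell interior is organised, though, and wider spacing between membranes is a real part of that. A cell that grew while staying packed with small compartments would keep its peak density and would not acquire a much larger main vacuole. My two measurements together exclude that picture.

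Membranes are clearly visible in both zones, and the coded stacks share the same processing and filters, so missed peaks are an unlikely source of a threefold difference. I'll average the four cells per zone within each root, compare zones as pairs, and show the three sowings separately, giving length times width as a size index.

I can say that, in non-hair epidermal cells of these five-day-old roots, vacuole organisation changes reproducibly along the axis. Late meristem cells have small vacuolar profiles with closely spaced tonoplast, whereas late elongation cells are dominated by a large vacuole, with about a third as many membrane crossings per unit length.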